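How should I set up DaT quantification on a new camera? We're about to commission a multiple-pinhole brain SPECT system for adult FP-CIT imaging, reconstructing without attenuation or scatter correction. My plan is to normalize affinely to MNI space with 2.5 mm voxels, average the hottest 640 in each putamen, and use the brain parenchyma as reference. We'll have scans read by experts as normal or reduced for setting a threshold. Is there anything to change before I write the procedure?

Change the 640 to a count calculated for each patient. With a fixed count, smaller heads get higher specific binding ratios (SBR). Normal values rise by roughly 10% for each 0.2 increase in the factor by which registration multiplies volumes, which is about one standard deviation. That widens your normal range and can hide a mild deficit in a small head. One possible explanation is that the striatum varies less in size than the head does, and so comes out oversized when a small head is enlarged.

Here is what to put in the procedure.

1. Register each scan to MNI space with a 12-parameter affine transformation.
2. Take the matrix A that maps native millimeters to template millimeters, with no voxel-size scaling, and compute DET = |det(A[:3,:3])|. Values should run from about 0.9 to 2.0 and center near 1.4. Small heads must have the large values. If your software stores the template-to-native matrix, invert it first.
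3. Measure reference uptake as the 75th percentile of brain parenchyma, excluding the striata, thalamus, brainstem and cerebellum.
4. Use a generous mask of about 57 ml around each putamen, and average its **N = round(640 × DET^0.6)** hottest voxels. Your 640 is the right base, since it fills 10 ml at 2.5 mm. A patient with a DET of 1.4 would get 783 voxels.
5. Calculate SBR = (mean / reference uptake) − 1 on each side, and report the lower value.

On images like yours, this takes out just over half the head-size slope. Normal and reduced scans separate better, and agreement with expert reading improves modestly, with a gain in sensitivity and a small loss of specificity.

Normal values will be about 10% lower than with a fixed count, but you can't simply lower a fixed-count threshold by that amount. Run your expert-read scans through the finished procedure, and set the normal limits and threshold from those values.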